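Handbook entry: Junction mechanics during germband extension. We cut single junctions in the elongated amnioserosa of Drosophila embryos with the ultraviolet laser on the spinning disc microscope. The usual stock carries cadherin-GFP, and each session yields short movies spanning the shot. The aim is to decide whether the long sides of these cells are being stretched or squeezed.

1. Cross in histone-RFP. Nuclei in these thin, overlapping cells often underlie junctions. Hitting one is associated with outward movement that resembles tension, although the tissue usually moves inward.
2. Take a stack through the nuclei immediately before firing. Avoid all of them, including those of neighbours, by a margin set from pilot damage. Cadherin alone cannot reveal a safe site.
3. Reimage afterwards and score nuclear hits blind to direction. Report hits separately, since pooling can understate compression.
4. Run particle image velocimetry on 3 µm projections from one second before and five seconds after cutting. Start with 3 µm interrogation and 6 µm search windows, dropping the smallest tenth of vectors as noise.
5. Calculate cos θ = v·(c−p)/(|v||c−p|) for vector v at p and cut c. Positive means inward. Record speeds and inward fraction per embryo.
6. Validate the readout: uncut tissue should barely move, and tensed tissue should recoil.
7. Tabulate direction against hits, because the link is only a correlation. Consider tension only if outward movement persists with nuclei spared.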